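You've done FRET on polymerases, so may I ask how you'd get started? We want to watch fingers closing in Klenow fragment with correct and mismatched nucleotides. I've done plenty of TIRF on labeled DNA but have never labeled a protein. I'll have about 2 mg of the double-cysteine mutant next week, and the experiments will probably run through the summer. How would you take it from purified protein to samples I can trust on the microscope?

I'd label with Cy3B and ATTO 647N maleimides, an established pair for Klenow fingers closing, and validate the protein before collecting traces. Confirm that the construct lacks the native Cys907 and is exonuclease deficient, for example D424A. Your 2 mg is about 29 nmol, so start with 200 µg and freeze the rest in portions.

Reduce with 5 mM DTT for 30 minutes, then desalt thoroughly into degassed 50 mM HEPES, pH 7.2, with 150 mM NaCl. Aim for 20 to 50 µM protein and immediately add a premix containing about three equivalents of each dye per protein, keeping DMSO below 5%. Leave it for two hours at room temperature or overnight at 4 °C in the dark, then quench with DTT. At best, about half will carry both dyes, which alternating excitation can identify. If one cysteine reacts much faster, sequential labeling gives a more uniform product.

Remove free dye by gel filtration or heparin chromatography. Check labeling by absorbance, correcting for the dyes at 280 nm, and by a fluorescent gel scan and ideally intact mass. Compare primer extension with unlabeled enzyme. If you see precipitation or poor activity, try the less sticky Alexa Fluor 555 and 647. Keep a portion on ice in the dark and promptly record never-frozen reference histograms. Snap-freeze the rest as single-use aliquots with 10 to 20% glycerol and store them at -80 °C. Freezing can give labeled EF-Tu spurious high FRET that resembles closing. Klenow may be unaffected, so use frozen stock all summer if thawed aliquots keep matching your reference, and otherwise label small batches as needed.

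For TIRF, immobilize biotinylated primer-template on PEG and add 0.1 to 1 nM polymerase with 10 mM MgCl2, Trolox and an oxygen scavenger. A dideoxy-terminated primer allows closing without incorporation. Include a surface without DNA to check sticking.

Compare DNA alone, 100 µM correct dNTP and 1 mM mismatched dNTP. Expect mostly open, mostly closed and largely partially closed populations, respectively. Transitions can take only milliseconds, so a camera may average them, and confocal measurements are better if that happens. Repeat the correct-nucleotide control each session to catch a deteriorating batch, along with DNA alone, which best exposes spurious high FRET.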